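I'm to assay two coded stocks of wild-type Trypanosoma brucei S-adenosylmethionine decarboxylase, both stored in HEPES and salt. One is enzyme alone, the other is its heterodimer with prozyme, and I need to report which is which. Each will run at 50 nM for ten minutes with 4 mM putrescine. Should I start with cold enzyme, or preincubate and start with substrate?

A short reading taken right after adding a stimulus will miss much of any slow response. Putrescine does appear to act slowly on this enzyme, so measuring its effect calls for two hours at 37°C beforehand, in both arms.

To spoil an identification, though, the shortfall would have to blur or reverse the ranking. The heterodimer is readily measured at 50 nM and gains only about a fifth from putrescine. Enzyme alone is normally assayed at hundreds of times that concentration, and incomplete activation can only make it look weaker still. The lag may well occur, but the same tube wins. I'll start with cold enzyme, quench at ten minutes, and report the far more active stock as the heterodimer.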